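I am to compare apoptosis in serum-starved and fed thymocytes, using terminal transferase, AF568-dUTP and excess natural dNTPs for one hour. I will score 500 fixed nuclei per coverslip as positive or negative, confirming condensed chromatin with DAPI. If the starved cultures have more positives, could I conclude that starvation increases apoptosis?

The label shares its enzyme with abundant rivals, and rivals for one opening can shut out the wanted occupant. In peptide database searches, wrong sequences of the right mass take spectra away from the true ones. Here, natural nucleotides are probably added faster than the dye, leaving some tails dark and making the nucleus's break count low.

But that only matters if single ends decide the result. If I were counting breaks, I would use 50 µM dye-dUTP against 10 µM dNTPs for 12 hours at 37 °C. I am scoring whole apoptotic nuclei, which have so many ends that partial labelling lights them up. I can draw the conclusion, and I'll keep the ordinary one-hour recipe.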